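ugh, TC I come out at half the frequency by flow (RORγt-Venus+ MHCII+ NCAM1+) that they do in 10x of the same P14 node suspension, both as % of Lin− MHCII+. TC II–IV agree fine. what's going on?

Most likely your Venus gate is missing TC I. They express the least RORγt of the four subsets, and in P14 mesenteric nodes up to half are Venus-negative, enough to explain your gap. The 10x assigns cells by their whole transcriptome, so it still counts them. Agreement on TC II–IV argues against a denominator problem.

Regate your existing files on Lin− CXCR6− MHCII-high NCAM1+ cells regardless of Venus, and see whether that makes up the shortfall. Report the total and both Venus fractions, setting the cutoff against a reporter-negative littermate. Keep the Venus gate for TC II–IV. RORγt-Cre fate mapping misses most Venus-negative TC I, and an RORγt antibody is unlikely to recover them.

If you're still short, digestion may have clipped NCAM1 or the antibody may be weak. Look for Venus+ CXCR6− cells that are MHCII-high, CD11c-low and NCAM1-dim or negative. If NCAM1 is a smear, split pooled nodes between your usual digest and a gentle one, around 1 mg/ml collagenase D with DNase I for 20 minutes at 37°C, without dispase. Include a mechanically dissociated sample as an intensity reference, although its yield will be poor. Titrate NCAM1 on PE or APC and set the gate with an FMO.

The next possibility is that you lose them upstream. A tight scatter or singlet gate can clip large cells, and a CD11c-positive gate will drop TC I preferentially. Backgate all NCAM1+ MHCII-high cells through each step, including the dump.

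Otherwise, the 10x may be overcounting. Aire+ migratory DCs can cluster near TC I, so remove doublets, recluster, and check that Ncam1 is spread across the cluster, allowing for dropout. Sparse Rorc is expected. Check the raw count too, because with only 20 or 30 TC I in one run, sampling could explain much of a twofold gap.

To check the Venus-negative cells, sort them and stain for AIRE or, more conclusively, sequence them. Sort before fixing because transcription factor buffers strip Venus. If that's ambiguous, add an oligo-tagged NCAM1 antibody to your next 10x run. Meanwhile, compare total TC I between identically digested samples. Don't just double the Venus+ counts, since RORγt expression could differ between groups.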